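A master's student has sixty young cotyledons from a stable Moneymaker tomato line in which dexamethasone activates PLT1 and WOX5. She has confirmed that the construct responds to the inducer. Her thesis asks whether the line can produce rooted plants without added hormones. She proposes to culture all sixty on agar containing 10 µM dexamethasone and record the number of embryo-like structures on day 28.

**Question 1. Is her proposal likely to deliver plants?**

No. By day 28 the cotyledons will probably be covered in globular structures, but these fail to advance to the cotyledonary stage. She should induce just a small patch with a dexamethasone-loaded alginate bead. Fewer embryos will form, but they can become whole plants. The arrest may reflect competition among embryos or too much transgene expression, though neither explanation is proven.

**Question 2. What should she do at the bench?**

She first forms beads by pipetting 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride. She equilibrates them for more than an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES at pH 5.8, and then in the same medium plus 10 µM dexamethasone.

Next she lays the cotyledons on medium free of both hormones and dexamethasone, and places a bead on the upper, adaxial face of each. Loading time, bead number and exposure are unsettled. She can begin with two hours in excess loading solution and one bead per explant, kept there until embryos emerge.

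She looks for embryos at around four weeks, picks them off once they are cotyledonary, and grows them without inducer. Shoots take roughly eleven weeks from induction. If the tissue does nothing, she can try fresh beads. If crowded globules stall, she can remove beads sooner or load them at a lower concentration.

**Question 3. What should she score, and what can she conclude?**

She should score cotyledonary embryos and rooted plants per explant, since a globule count rewards the treatment that fails. Support for beads is only qualitative, so she needs solvent-only beads and a few explants on dexamethasone agar alongside. Success would not prove that localization is the cause, because a bead also delivers a smaller total dose.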